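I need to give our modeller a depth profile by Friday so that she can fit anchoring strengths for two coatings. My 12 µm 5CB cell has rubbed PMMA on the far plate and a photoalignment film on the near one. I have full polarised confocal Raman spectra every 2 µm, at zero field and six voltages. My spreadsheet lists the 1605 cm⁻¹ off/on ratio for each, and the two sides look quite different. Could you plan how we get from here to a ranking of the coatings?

Rebuild the spreadsheet before anyone fits it. As 5CB switches, its refractive index changes and the focal volume moves and distorts. This alters the signal according to depth and voltage, so a fit would turn an optical asymmetry into two convincing but wrong anchoring strengths.

1. Extract the 625 cm⁻¹ area, N, alongside the 1605 cm⁻¹ area, S, from every spectrum. On a uniform, untwisted cell, check that rotating the polarisation modulates S but leaves N unchanged. If N varies, this correction will not work.

2. Using spectra polarised along the rubbing direction, compute R = (S_off/N_off)/(S_on/N_on) for every depth and voltage. This is the change that matters most. Also tabulate N_off/N_on, the optical factor multiplying R in your present numbers. Do not borrow that factor from elsewhere, as the supporting evidence covers only one material and cell design.

3. Estimate the relative error of R by adding the four areas' relative errors in quadrature, if they are independent. The weaker reference may dominate.

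4. Confirm that you measured through a thin coverslip with a small pinhole. If not, remeasure, because division cannot recover lost resolution.

5. If the wall position is uncertain, make a cell with roughly 1 mM [Fe(bipy)₃](BArF)₂ in 0.5 µm of PMMA. With 532 nm light, its 1486 cm⁻¹ signal peaks at the interface and reveals focus changes on switching. Keep N as the divisor, since it comes from the same volume as S.

6. Examine field-off S/N separately for differences in starting order. At the highest voltage, check that 0° and 90° spectra match, as they should for molecules along the viewing axis.

7. Send your modeller R, its errors, the field-off S/N and the depth resolution.

Rank the coatings only if a difference survives and the fit separates it from starting order. Otherwise, report that these data do not distinguish their anchoring, since a thin pinned layer could remain unresolved.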